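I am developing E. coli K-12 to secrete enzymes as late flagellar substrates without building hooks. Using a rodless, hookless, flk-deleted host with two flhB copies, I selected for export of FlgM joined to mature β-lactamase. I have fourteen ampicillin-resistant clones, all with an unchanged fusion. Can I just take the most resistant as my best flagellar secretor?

Ranking by resistance could give you a host that bypasses the flagellum entirely. With common flhB mutants masked, perhaps half the survivors can be secY (prl) mutants, which send the unchanged fusion through Sec. That fraction is tentative and may differ in E. coli, so delete fliP in a copy of each clone. If resistance remains, set the clone aside and sequence secY. Otherwise, sequence fliP, fliQ and fliR in the original. Partly defective pores let FliK trigger late export without a hook, so even your real hits may secrete poorly.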